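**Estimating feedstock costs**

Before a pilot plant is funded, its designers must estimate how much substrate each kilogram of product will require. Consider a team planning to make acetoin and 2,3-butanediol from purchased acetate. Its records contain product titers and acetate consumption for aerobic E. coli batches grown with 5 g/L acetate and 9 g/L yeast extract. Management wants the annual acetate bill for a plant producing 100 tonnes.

First obtain a yield in defined medium, with one starting dose of aspartate replacing the yeast extract. Cultures given extract can grow well while making almost no diol from acetate. Their apparent yield then understates the bill, and correcting it with an acetate-free control merely shows that there is little conversion to price.

A suitable medium contains buffered mineral salts, trace metals, 5 g/L acetate and 0.88 g/L aspartate. It also needs thiamine (4.5), nicotinic acid (7.5), pantothenate (6.8), pyridoxine (1.75), riboflavin (0.53), biotin (0.075) and folate (0.05), all in mg/L. The preferred host lacks ldhA and adhE, although the process is aerobic. Operate paired reactors at 30°C and pH 7, withholding acetate from one.

Net yield is their difference in combined diols divided by acetate consumed. Annual demand is target output divided by this yield. At roughly 0.08 g/g, 100 tonnes would require about 1,250 tonnes of acetate, to which the purchase price is applied. Supplements are costed separately.

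Such yields rest on limited laboratory work in one E. coli lineage and should be remeasured in the intended production strain.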